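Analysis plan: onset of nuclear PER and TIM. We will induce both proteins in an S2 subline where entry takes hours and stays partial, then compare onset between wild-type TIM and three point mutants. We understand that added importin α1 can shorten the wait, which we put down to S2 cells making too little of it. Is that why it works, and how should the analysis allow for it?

A hasty analysis would report a culture's lag as clock timing, or its shortening as proof of a shortage. Added importin α1 makes entry earlier and fuller in one slow subline, yet extra importin α1 leaves flies' behavioral period unchanged. A shortage is plausible, but overriding a regulated step would look the same. We will first score wild-type entry with full-length importin α1 or equal empty vector. If entry improves, we will compare all mutants under both conditions and report sensitivity to importin dose. Otherwise, we will compare them without it.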